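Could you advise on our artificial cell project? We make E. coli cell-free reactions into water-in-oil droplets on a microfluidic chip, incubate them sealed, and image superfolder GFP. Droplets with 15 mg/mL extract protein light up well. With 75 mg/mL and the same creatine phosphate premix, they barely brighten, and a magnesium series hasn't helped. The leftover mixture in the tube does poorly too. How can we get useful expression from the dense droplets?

A sealed droplet is a tiny batch reaction, and in batch the best nucleoside triphosphate (NTP) level climbs with extract concentration. Your premix probably supplies too little, which magnesium alone won't correct.

Make it without NTPs and add them separately, taking 1× as 1 mM each of ATP and GTP plus 0.67 mM each of CTP and UTP. Screen 1×, 2× and 3× in tubes at both extract concentrations. With 80 mM creatine phosphate and 0.4 mg/mL creatine kinase, begin around 2× and 14 mM added magnesium. Continue toward 6× if yield keeps climbing. Don't choose the level using dilute extract, because high NTPs inhibit it.

Next, retune magnesium, counting extract carryover and about 3.3 mM of magnesium-binding nucleotide per 1×. Dense extract autofluoresces, so quantify GFP on an unboiled SDS-PAGE gel beside purified standards.

These amounts are only starting points for droplets. Confirm the best mixture on the chip on separate days, with no-DNA droplets as blanks. Expect brightness to recover toward that of your dilute droplets.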